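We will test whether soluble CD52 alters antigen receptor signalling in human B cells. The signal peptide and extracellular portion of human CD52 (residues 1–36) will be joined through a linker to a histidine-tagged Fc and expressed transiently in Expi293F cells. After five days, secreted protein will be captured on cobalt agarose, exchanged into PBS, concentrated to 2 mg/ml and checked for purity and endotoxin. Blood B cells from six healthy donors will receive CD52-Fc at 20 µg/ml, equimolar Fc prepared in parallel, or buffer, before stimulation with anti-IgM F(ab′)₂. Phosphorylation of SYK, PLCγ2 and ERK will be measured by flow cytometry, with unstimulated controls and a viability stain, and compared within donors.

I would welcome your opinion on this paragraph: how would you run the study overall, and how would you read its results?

If this study misled you with every control looking fine, the likeliest route would be a false negative from pure but inactive protein. Mature CD52 is only twelve residues long, and its inhibitory activity depends on sialylated glycans, particularly α-2,3-linked ones, which purity and endotoxin checks cannot see. However, Expi293F cells derive from human HEK293 cells, which make branched glycans with α-2,3-linked sialic acid, and your construct retains the glycosylation site while omitting the GPI signal. Hiding the effect would require most of the protein to lack active glycoforms at a dose of roughly 0.3 µM. Some variation in potency between batches is much more likely. I would keep this host, harvest at good viability and characterise each batch with a Maackia amurensis lectin blot.

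A false positive could arise if the Fc engaged inhibitory FcγRIIB. Unaggregated Fc binds it weakly, though, and your F(ab′)₂ stimulus should not co-ligate it, provided it is µ-chain specific. Equimolar Fc covers the remainder unless the two proteins aggregate very differently, which size-exclusion chromatography after concentration would show.

I would run the study essentially as written. Rest the cells, preincubate all arms in the same medium, and use a short pilot to choose a submaximal anti-IgM dose and fixation times, roughly two to five minutes for SYK and PLCγ2 and five to ten for ERK. Make CD52-Fc against Fc within each donor the main comparison. Lower induced phosphorylation, with unchanged viability and Fc resembling buffer, would mean that soluble CD52 dampens receptor signalling. A fall in all three readouts would suggest action near the receptor, while a fall in ERK alone would point downstream. Loss of inhibition after sialidase treatment of the protein would then establish glycan dependence. A flat result would mean no detectable effect of this preparation at that dose and timing, and would not by itself implicate the expression host.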